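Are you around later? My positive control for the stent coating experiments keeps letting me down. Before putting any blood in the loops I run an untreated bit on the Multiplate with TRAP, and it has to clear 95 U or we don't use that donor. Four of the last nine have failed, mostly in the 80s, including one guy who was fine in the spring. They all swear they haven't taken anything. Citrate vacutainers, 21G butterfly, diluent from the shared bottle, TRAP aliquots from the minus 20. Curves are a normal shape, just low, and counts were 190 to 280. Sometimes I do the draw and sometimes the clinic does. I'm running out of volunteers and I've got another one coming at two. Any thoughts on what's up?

My best bet is that your donors are fine and some samples are being tested too soon. If the shared diluent contains calcium, citrated blood can read roughly 30% lower with TRAP at five minutes than at 30, enough to fail a good donor. Your own draws may reach the machine faster than the clinic's, so see whether the failures track with who drew the blood or how long it sat, and check the bottle. Saline containing 3 mM CaCl₂ gives higher responses in rested blood, but at five minutes plain saline seems to do better.

Next I'd suspect that 95 U is too high a bar. Citrate generally reads lower than hirudin, and even in hirudin healthy people can give TRAP values in the 80s. Check where that cut-off came from. Tired TRAP is the other candidate, especially if the aliquots are over a month old, have been refrozen or live in a frost-free freezer. Hidden aspirin or ibuprofen is unlikely to explain it, since TRAP largely bypasses their effect.

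Before two, make fresh calcium saline, warm it to 37 °C and reconstitute a new TRAP vial. Do the draw yourself, with a discard tube first because the air in the butterfly tubing underfills the first tube. Invert gently and keep it at room temperature. At five minutes, run the shared diluent and warm plain saline with fresh TRAP. At 30 minutes, run old and fresh diluent against old and fresh TRAP in four channels, using the fifth to duplicate the all-fresh combination.

If the shared diluent reads low early and then recovers, timing is the likely cause. Rest future samples for 30 minutes or, if the loops can't wait, use plain saline at five once you've confirmed it on a few donors. If one fresh component clearly lifts the result beyond the difference between duplicates, replace that stock. If everything is comfortably above 95, handling or donor variation is more likely, and a paired draw with the clinic will separate them. If everything sits in the 80s, the cut-off is the main suspect.

Agree with whoever owns the protocol beforehand that a result in the 80s with a normal curve can go ahead provisionally, with coated and control loops from the same draw, so you don't lose today's volunteer. Then set a local limit from about 20 healthy donors with a fixed diluent and delay, counting past failures only if their timing and reagents prove sound. You may well be able to invite those four back.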